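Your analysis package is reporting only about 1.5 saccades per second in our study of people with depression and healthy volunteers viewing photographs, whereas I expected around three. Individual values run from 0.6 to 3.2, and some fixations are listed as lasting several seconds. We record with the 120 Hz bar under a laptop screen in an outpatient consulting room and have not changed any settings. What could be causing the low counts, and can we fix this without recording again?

Most likely the default detection settings are missing smaller saccades and joining neighboring fixations together, which would explain both the low counts and the very long fixations. If you have the raw gaze samples, this can usually be fixed by reprocessing.

Start by plotting horizontal and vertical gaze against time, with detected events overlaid, for someone near 0.6 and someone near 3.2. What you see inside the longest fixations should separate three causes.

1. Clear steps in position mean the settings are too coarse. For a velocity filter, start at 30 degrees per second with a 20 ms window and a three-sample median filter, lowering the threshold toward 20 if the traces are clean. Merge fixations only when they are within 75 ms and 0.5 degrees. Check the stored screen size and viewing distance too, since velocities depend on them.

2. Steps buried in jitter mean noise is hiding saccades, especially if the threshold adapts upward with noise. This could explain the wide spread between people. Use the better eye if one is poor, or try I2MC, a free fixation detector designed for noisy data.

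3. Gaps or perfectly straight stretches mean tracking was lost and possibly filled in, often because of spectacles, daylight or posture. Limit interpolation to about 75 ms, end fixations at longer gaps, and calculate rates per second of valid tracking.

Check the new settings against hand-marked segments from about ten people, blind to group, then apply one procedure to everyone. Typical fixations should last roughly 200 to 350 ms, but tune for agreement with the traces, since depression may itself reduce exploration. Compare noise and data loss between groups as well, because either could mimic that effect. At 120 Hz even brief gaps can clip or hide saccades, so if one group loses more, report the comparison with and without percent invalid samples as a continuous covariate, even when overall loss is low. A difference that fades may still be real, but cannot be separated from tracking quality.

Where recordings remain too poor for counting saccades, dwell time on large picture regions is often still usable. For any remaining participants, close the blinds, fix the laptop lid angle and keep their eyes about 60 to 65 cm away.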